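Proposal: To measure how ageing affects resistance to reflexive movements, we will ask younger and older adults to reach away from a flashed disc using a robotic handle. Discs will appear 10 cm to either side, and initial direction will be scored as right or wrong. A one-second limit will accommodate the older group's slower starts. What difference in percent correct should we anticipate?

Review: These groups will be observed at different delays after the stimulus. If an automatic tendency rises and then fades, slower responders can escape it without being any better at opposing it. Your older volunteers might thus equal or beat the younger ones despite poorer control, while any extra lapses would push their score the other way. I cannot predict the net difference, and a tie would not show that control is preserved.

With eye movements, averaged accuracy in this kind of task combines capture, lapses and timing. Capture peaks about 100 ms after the cue under urgency, while reflex-like errors often fall at 160–250 ms without it. Even there, labs report mixed results, so treat it as a possibility to test in the arm.

Run a pilot in which fixation offset orders the reach and the disc follows 0–350 ms later. Tune the deadline for each group until responses run from pure guesses to steady performance, and retain them all. Plot accuracy against cue-to-movement time, compare any dip and the recovery to 75%, and derive lapses solely from each group's plateau.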